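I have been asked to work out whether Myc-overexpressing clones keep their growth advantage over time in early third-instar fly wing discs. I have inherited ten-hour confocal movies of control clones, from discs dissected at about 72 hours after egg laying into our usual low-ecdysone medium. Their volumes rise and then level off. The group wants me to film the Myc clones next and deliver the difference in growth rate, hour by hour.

First I will put adenosine deaminase (ADA) in the medium at 8.3 ng/ml and see whether the controls still level off. Larvae secrete deaminases to remove extracellular adenosine, which can hold back proliferation, and my explants may lack that protection. If the medium stalls both genotypes, I could report a fading Myc advantage that says little about Myc.

For 10 ml, I need 8.3 µl of a freshly made 10 µg/ml dilution. I will split sibling discs between ADA and vehicle at dissection and leave some unimaged to catch light damage. Then I will count late mitoses and plot ln(V₂/V₁)/(t₂ − t₁) from hourly clone volumes. If growth lasts longer with ADA, the inherited movies cannot be my baseline, and I will film both genotypes with it.

The case for ADA rests on qualitative experience, so I will note its specific activity and titrate if needed. Only if it fails will I turn to oxygen, compression and insulin. I am skipping methoprene, since it is not reported to help.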